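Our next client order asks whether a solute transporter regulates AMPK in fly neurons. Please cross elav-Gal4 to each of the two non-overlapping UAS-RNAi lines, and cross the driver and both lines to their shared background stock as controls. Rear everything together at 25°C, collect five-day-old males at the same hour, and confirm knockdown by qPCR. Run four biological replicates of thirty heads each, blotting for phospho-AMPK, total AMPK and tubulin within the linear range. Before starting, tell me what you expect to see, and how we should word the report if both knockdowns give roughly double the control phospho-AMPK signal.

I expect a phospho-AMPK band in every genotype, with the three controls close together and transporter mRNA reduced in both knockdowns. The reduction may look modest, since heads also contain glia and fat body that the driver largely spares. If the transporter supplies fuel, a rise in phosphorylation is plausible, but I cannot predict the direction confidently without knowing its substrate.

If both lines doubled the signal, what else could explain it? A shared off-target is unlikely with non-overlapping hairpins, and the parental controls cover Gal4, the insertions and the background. Only the knockdown flies actually process a hairpin, however, so both lines share a treatment that every control lacks. Their agreement cannot separate that treatment from loss of the transporter, and neither can qPCR.

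Logic exposes the gap but cannot say whether it matters. It has been observed experimentally that driving a hairpin throughout the nervous system, even one with no fly target, can raise head phospho-AMPK roughly two- to threefold. The evidence is limited and the mechanism unsettled, but that is the very size of effect we would be reporting.

I will add elav-Gal4 crossed to a GFP or luciferase hairpin, matched for vector and background, rear it with the rest and run it on the same gels. Each knockdown will be tested directly against it. If all we have is a doubling over parental controls, I will write: "Phospho-AMPK rose approximately twofold, but this is inconclusive for the transporter because hairpin expression alone may produce a similar increase."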